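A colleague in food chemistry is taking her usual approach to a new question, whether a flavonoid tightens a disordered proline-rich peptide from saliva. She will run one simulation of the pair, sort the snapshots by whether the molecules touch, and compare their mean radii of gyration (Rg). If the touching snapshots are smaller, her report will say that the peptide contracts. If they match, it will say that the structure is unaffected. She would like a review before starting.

Neither conclusion would follow. In replica exchange simulations of a disordered androgen receptor fragment, unbound frames are roughly 1 Å more expanded than a separate ligand-free run, which accounts for all the apparent contraction. The compact helical population there can also rise by about 20 percentage points with no change in mean size. Whether her peptide behaves similarly is unsettled, so she cannot assume that the two baselines agree or that they differ.

The main repair is a peptide-only simulation with identical settings and similar length. She should define binding as any heavy-atom contact within 6.0 Å, then compare bound, unbound and peptide-only Rg with blocking errors. A baseline gap beyond error calls for reporting both and trying longer runs or repeats before claiming contraction.

She should also map free energy against Rg and Sα = Σ(1 − x⁸)/(1 − x¹²), summed over six-residue windows, with x the Cα RMSD from an ideal helix divided by 1.0 Å. The starting limits for compact helices, Sα > 6.0 and Rg < 1.3 nm, need adjusting to her peptide-only surface, with several Sα cutoffs tried.

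I recommend proceeding with both simulations and judging size and helical population against the peptide alone.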